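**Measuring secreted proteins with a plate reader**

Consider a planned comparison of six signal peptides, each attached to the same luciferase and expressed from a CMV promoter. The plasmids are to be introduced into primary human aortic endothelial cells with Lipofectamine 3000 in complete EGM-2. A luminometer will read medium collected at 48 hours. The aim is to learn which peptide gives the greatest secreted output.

These cells express lipofected plasmids so weakly that poorer constructs may be hard to separate from background. MRT67307 increases transgene protein about four- to fivefold, but only if it remains after transfection. Pretreatment alone fails, as does exposure limited to the transfection itself.

Add the drug at 5 µM just before the complexes, using 2.5 µg DNA per million cells. Rinse at 4 hours and **restore 5 µM drug in the fresh complete medium**. Wash it out at about 24 hours. Treat all wells alike, including empty-vector blanks, and read the medium at 48 hours.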